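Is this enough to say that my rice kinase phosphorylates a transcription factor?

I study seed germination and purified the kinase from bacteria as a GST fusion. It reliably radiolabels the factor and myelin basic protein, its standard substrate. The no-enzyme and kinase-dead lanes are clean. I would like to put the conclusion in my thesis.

You need one more comparison. GST-fusion preparations can phosphorylate proteins that the free kinase does not, and all your controls would look the same. How often this happens is unknown.

Cut GST off half your stock, remove tag and protease, and mock-treat the remainder. Test equimolar amounts on both substrates in the linear range, then compare the background-subtracted ratios of factor to myelin basic protein. An unchanged ratio supports direct phosphorylation in vitro, whereas losing just the factor's band implicates the tagged preparation. Meanwhile, write that the fusion phosphorylates the factor and tag independence is untested.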